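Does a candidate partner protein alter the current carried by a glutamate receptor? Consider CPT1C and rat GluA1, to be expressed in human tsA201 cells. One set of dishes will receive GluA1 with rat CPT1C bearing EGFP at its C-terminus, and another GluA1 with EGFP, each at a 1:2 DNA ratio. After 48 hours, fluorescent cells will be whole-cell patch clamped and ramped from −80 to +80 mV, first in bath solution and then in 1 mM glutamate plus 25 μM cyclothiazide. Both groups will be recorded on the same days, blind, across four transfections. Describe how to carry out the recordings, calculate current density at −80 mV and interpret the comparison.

My first thought is whether the EGFP on CPT1C could itself change the current. Both groups contain EGFP, although the fusion concentrates it at the endoplasmic reticulum. To create an effect, it would have to disturb receptor export appreciably, and EGFP dimerises only weakly and has no expected affinity for GluA1. It also sits away from CPT1C's N-terminal membrane anchors, so I consider this unlikely. Free EGFP will probably look brighter, so I would choose healthy, isolated, clearly fluorescent cells without matching brightness.

Cyclothiazide does more than its intended job, because it clings to tubing and membranes and washes out slowly. Carryover with glutamate could contaminate the baseline, but rinsing and using a fresh coverslip after each application makes that minor. Its solvent, at about 0.1% DMSO, is shared by both groups. I would use flip GluA1, which responds best to it.

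Large currents could also cause voltage error. A 2 nA current through 5 MΩ loses 10 mV, compressing any difference, but 80% compensation reduces this to 2 mV.

I would therefore proceed as planned, using a standard sodium-based bath and 3–5 MΩ pipettes containing caesium solution, EGTA and 100 μM spermine. After a few minutes of dialysis, I would note capacitance and series resistance, then average ramps in bath solution and at the agonist plateau. Subtracting the former from the latter should give an inwardly rectifying current reversing near 0 mV. I would divide its magnitude at −80 mV by capacitance, so 1,000 pA in a 20 pF cell gives 50 pA/pF, and compare groups within transfections. A consistent difference means that CPT1C alters GluA1 current density. Surface labelling and fast-application recordings would then distinguish receptor number from channel properties.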